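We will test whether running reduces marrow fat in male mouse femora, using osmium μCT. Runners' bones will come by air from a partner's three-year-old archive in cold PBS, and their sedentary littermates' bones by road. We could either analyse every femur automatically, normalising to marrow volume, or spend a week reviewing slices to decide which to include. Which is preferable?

Review: These ageing specimens must keep their contents through different journeys. Material lost along the way looks like material that never existed, and unequal losses look like biology.

Mouse tibiae can rupture proximally after years of storage plus flight, although the cause is unproven. Their proximal and total fat drop while distal fat is unchanged. If femora also rupture, leakage in the flown group could be credited to running. Normalising won't help, because the emptied cavity stays in the denominator.

Spend the week. Before contouring, score cross-sections blind for a split cortex with missing or escaping marrow. Search the whole shaft, since femora may fail elsewhere, and don't pass a bone on good distal staining. Tabulate ruptures by group, compare ruptured with intact bones by region within each group, and use only intact femora for total fat and any affected region.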